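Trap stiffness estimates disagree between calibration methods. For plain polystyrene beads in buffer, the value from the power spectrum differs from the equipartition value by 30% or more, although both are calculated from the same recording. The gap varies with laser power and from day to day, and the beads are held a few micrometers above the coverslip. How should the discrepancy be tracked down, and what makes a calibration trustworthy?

Suspect the position calibration and drift first, since equipartition depends on both, whereas the corner frequency mainly needs the correct drag.

1. Remeasure volts per nanometer at each power and working height. A 15% error shifts equipartition stiffness by about 30%.
2. Look for excess low-frequency power, which inflates variance. Warm up the laser, then detrend short segments. If the gap shrinks, drift is responsible.
3. Check bead radius, temperature and height. Faxén's correction is about 10% for a 1 µm bead centered 3 µm up.
4. Sample at least 20 times above the corner frequency, accounting for filtering and aliasing.

Trust a calibration when stiffness scales linearly with power and independent methods agree within about 10% across several beads. Otherwise, oscillate the stage sinusoidally while recording to measure sensitivity and drag directly.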